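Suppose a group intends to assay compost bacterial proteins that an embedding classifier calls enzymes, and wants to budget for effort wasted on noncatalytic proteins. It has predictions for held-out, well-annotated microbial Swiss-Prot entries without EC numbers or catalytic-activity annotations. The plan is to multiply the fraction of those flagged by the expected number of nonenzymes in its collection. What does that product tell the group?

The product estimates waste only if the flagged fraction represents error on true nonenzymes. To see whether it does, follow how an entry becomes a negative.

1. An entry qualifies when certain fields are empty. This can happen because the protein catalyses nothing or because its activity wasn't recorded there. A high annotation score measures completeness and cannot certify inactivity.

2. The negatives can therefore be a mixture. In well-annotated microbial Swiss-Prot, about 60% have support for a noncatalytic role, roughly 5% carry explicit catalytic annotations in current records, 10% have suggestive ones, and the rest are uncertain.

3. Separating the mixture requires evidence beyond the original selection. Collect current names, families, EC numbers, reactions, catalytic Gene Ontology terms and cautions. Keep predictions hidden so that they cannot steer the sorting.

4. Inhibitors, pseudoenzymes and noncatalytic subunits can bear enzyme-like names, so ordered rules must screen for them. Then assign "enzyme" for explicit catalytic annotation, "likely enzyme" for strong hints, "nonenzyme" for a supported noncatalytic role without catalytic evidence, and "uncertain" for thin or conflicting evidence.

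5. Reveal the predictions. For each grade, record its size n, number flagged k and mean enzyme probability. Writing E, L, N and U for the grades, the overall flagged fraction is

   F = (kE + kL + kN + kU) / (nE + nL + nN + nU).

6. The planned budget treats kE and kL as waste despite evidence of catalysis. Leaving out those grades gives

   F′ = (kN + kU) / (nN + nU).

If F′ is materially below F, the budget depends on doubtful labels. F′ is not a corrected rate, because uncertain proteins remain and some excluded ones could be inactive relatives of enzymes. Subtracting the percentages in step 2 fails too, since they can exceed F itself.

The group should calculate the product with both fractions to show its sensitivity to the labels, and enter F in the budget as positive calls among proteins lacking enzyme annotation.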